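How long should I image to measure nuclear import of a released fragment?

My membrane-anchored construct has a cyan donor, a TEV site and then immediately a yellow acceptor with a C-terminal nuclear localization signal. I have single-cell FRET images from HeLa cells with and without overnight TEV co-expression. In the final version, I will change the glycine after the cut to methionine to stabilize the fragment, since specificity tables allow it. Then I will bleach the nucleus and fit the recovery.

Check that you have free fragment before choosing an imaging time. A site against a folded domain can stay mostly uncut overnight, and methionine, though tolerated in vitro, can then nearly abolish cleavage. Divide corrected FRET efficiency with protease by that without. This ratio approximates the fraction still anchored. If it is large, keep glycine and insert about ten residues of charged spacer, such as a FLAG epitope, after the site. That can give nearly complete release while preserving the acceptor. Evidence covers few constructs, so confirm a ratio near zero, then time a pilot recovery.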